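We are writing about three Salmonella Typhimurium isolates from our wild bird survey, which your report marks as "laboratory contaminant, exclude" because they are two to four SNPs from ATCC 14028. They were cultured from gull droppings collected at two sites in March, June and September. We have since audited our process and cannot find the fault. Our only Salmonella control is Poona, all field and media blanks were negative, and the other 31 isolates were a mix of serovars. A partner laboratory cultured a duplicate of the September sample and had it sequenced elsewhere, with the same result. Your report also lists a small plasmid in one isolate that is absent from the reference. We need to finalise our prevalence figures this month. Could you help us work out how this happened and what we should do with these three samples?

These are probably real isolates from the droppings, and our "laboratory contaminant" label should be revised. Descendants of ATCC 14028 circulate in livestock, produce, rivers and people, and can have core genomes identical to laboratory stocks, so two to four SNPs was no reason to exclude them. You don't use that strain, your blanks were negative, and another laboratory recovered it independently.

The gulls could have acquired it from wastewater, refuse or farms, though the genomes alone cannot identify the source. We should check the plasmid's sequence. A natural plasmid that truly belongs to the isolate would modestly favour time outside a laboratory, whereas engineered markers would indicate laboratory origin. Its absence from the other two settles nothing.

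The main remaining alternative is something both laboratories shared. Please check whether the September duplicate was split before enrichment, whether you used the same collection supplies or media lots, and whether the partner uses 14028. A mix-up during our sequencing could only explain March and June, and we should check those runs for 14028. Resequencing your original stocks elsewhere would settle that, but testing for earlier contamination needs independent culture of retained or fresh droppings.

I would count all three as positive, giving 34 isolates, and also show prevalence without them. Describe them as belonging to the 14028 lineage, found both in laboratories and in the field, with their source unknown. If the duplicate was split after processing began, or a shared supply is implicated, report them as provisional positives instead.

Please keep the isolates and any remaining droppings, and send us the partner's reads. We can compare all four with public genomes and check where and when their closest relatives were collected. Similarity alone would not show that your two sites share a source, because identical genomes of this lineage occur in unrelated places.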